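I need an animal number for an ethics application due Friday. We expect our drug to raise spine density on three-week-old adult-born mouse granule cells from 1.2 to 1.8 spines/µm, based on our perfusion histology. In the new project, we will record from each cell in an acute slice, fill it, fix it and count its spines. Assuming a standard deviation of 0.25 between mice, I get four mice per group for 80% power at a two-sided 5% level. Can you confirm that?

Budget for about ten mice per group, plus a pilot. Your calculation uses a difference from perfused tissue, but young granule cells patched and filled in slices can show around 45% lower density. A bright fill does not protect against this, and the added spines in CA1 slices concern unpatched cells of another kind.

1. Confirm that your histology matches the planned cell age and dendritic layer.

2. Scale both means by 0.56, because the reduction appears proportional. This predicts 0.67 and 1.01 spines/µm. The drug still gives a 1.5-fold increase, but the difference falls from 0.60 to about 0.34.

3. Calculate mice per group as n ≈ 16 × SD²/difference² + 1, rounding up. With an SD of 0.25, that gives ten. The SD might shrink along with the mean, but do not count on that before measuring it.

4. State the uncertainty. The scaling factor has a narrow evidence base, and values from 0.4 to 0.75 are plausible even before protocol differences. Those extremes require about nineteen and six mice per group, respectively.

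5. Pilot both preparations in control mice, standardizing the delay after slicing, the filling time and the fixation. Divide the filled mean by the perfused mean, then recalculate using that factor and the between-mouse SD for filled cells.

6. Image labeled, unpatched neighbors in the pilot slices. If they fall below perfused cells, slicing or fixation is implicated. If filled cells fall further, patching or filling contributes too.

7. Use the same marker at similar brightness for drug and vehicle groups, since dim labeling independently hides spines.

8. Commit to testing drug against vehicle within the filled preparation, with the mouse as the unit. Check the resulting ratio against your histology, but never add perfused animals to make up the numbers.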